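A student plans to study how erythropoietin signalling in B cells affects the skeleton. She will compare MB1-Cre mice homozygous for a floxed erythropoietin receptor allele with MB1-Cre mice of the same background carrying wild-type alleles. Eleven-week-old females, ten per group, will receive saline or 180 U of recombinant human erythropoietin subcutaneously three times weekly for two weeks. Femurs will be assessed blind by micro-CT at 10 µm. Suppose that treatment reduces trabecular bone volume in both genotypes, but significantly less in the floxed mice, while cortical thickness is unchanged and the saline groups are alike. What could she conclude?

A developing B cell in a floxed mouse switches on Cre at about the early pro-B stage and loses its erythropoietin receptor gene. After each injection it sits in a high concentration of hormone for many hours, largely unable to respond, while erythroid progenitors and osteoclast precursors remain responsive. The hormone declines between doses, but resorbed bone is replaced slowly, so the femur records the cumulative effect of six pulses even if signalling has stopped by collection. Trabecular bone, with its large surface facing the marrow, would be expected to change before the cortex.

That B cell also carries Cre in place of one Cd79a copy, which could alter its behaviour independently of the receptor. However, control B cells carry the same burden, so this does not explain the difference. The similar saline groups also argue against floxed mice simply starting with less bone to lose.

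The cell also encounters human erythropoietin as a foreign protein, so antibodies could reduce exposure. To mimic protection, neutralisation would have to be early, substantial and stronger in the floxed mice. A primary antibody response would develop mainly towards the end of this fortnight, after much of the stimulus had been delivered, and there is little reason to expect receptor loss to strengthen it. Similar rises in haemoglobin would give convenient confirmation of comparable exposure.

She could conclude that erythropoietin receptor signalling in the B lineage contributes to the trabecular bone loss caused by this regimen in young female mice, taking "significantly less" to mean a genotype-by-treatment interaction. The remaining loss could reflect other responding cells or incomplete deletion. No effect was detected on baseline bone or on cortical thickness over two weeks, and micro-CT alone does not establish whether the B cells act by increasing resorption or reducing formation.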